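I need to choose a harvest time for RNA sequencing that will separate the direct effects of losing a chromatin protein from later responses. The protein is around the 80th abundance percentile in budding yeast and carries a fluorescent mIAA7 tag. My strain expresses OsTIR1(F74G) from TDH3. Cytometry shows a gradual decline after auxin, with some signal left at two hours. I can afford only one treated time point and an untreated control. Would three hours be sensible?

Three hours allows plenty of secondary responses, and you probably do not need to wait that long. Rebuild the strain with the receptor under ADH1 before paying for libraries.

TDH3 sounds like the fastest option, but receptor has stopped being limiting at the moderate ADH1 level. Going higher can spoil both sides of your comparison. The untreated cells may already be short of protein, and the treated cells may retain more, which together shrink the expression differences you want.

With ADH1, a protein of this abundance can be about 90% gone at 30 minutes and over 95% gone at 60. Only a few proteins underpin those figures, and not every target suffers under TDH3, so pilot both strains.

Add 0.5 µM adamantyl-auxin and record fluorescence, F, at 0, 15, 30, 60, 90 and 120 minutes. Using untagged background B and tagged, receptor-free signal N, check that basal loss, 1 − (F(0) − B)/(N − B), is small. Harvest at the earliest time when (F(t) − B)/(F(0) − B) falls to about 0.1 or lower.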